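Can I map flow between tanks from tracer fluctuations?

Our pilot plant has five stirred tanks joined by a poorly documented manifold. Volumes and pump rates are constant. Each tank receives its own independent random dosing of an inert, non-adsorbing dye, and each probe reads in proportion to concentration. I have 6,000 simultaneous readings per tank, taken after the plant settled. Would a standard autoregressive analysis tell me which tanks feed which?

Yes, partial directed coherence (PDC) is a good choice here. It can produce a crowded, false network when even a few couplings are nonlinear, as might happen with a species consumed in a second-order reaction. You would then want a nonlinear measure for comparison. But an inert dye carried at fixed flows obeys linear mass balances, your probes preserve that linearity, and the dosing is stochastic.

Subtract each tank's mean and fit a joint autoregressive model, letting the Bayesian information criterion set the order. With coefficient matrices A_m and sampling rate fs, compute A(f) = I − Σ_m A_m exp(−2πifm/fs). The PDC from tank j to tank i is |A_ij(f)|²/Σ_k|A_kj(f)|². Draw an arrow wherever it is significant against 100 or more phase-randomised surrogates. If many arrows appear, the manifold may simply have many connections.

Experience with such measures is not uniform across labs, so confirm your settings by simulating a known tank layout with similar spectra and 6,000 readings. Over about 100 runs, nonexistent pipes should turn up at roughly your significance level or less.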